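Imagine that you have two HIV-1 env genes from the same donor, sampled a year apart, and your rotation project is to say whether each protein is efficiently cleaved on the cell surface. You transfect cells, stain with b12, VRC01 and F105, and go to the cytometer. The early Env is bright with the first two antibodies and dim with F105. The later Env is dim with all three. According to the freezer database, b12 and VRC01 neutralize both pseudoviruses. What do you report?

A quick report that the later Env has lost expression or cleavage could be wrong on both counts. All three antibodies look at one place, the CD4 binding site. The glycan at 197 can screen that place well enough to nearly abolish staining on a perfectly cleaved trimer, while neutralization still occurs. Dividing one background reading by another tells you nothing.

Go back and ask how much Env is there, using 2G12 and PGT121, which bind elsewhere. Pick one that recognizes your protein as the denominator, and subtract mock from every reading. Now ask two separate questions. Is PGT151 divided by that marker high? Are F105, b6 and 39F, each divided by that marker, low? Let cleaved and uncleaved controls define high and low. Two yeses keep the Env in play, whatever VRC01 says.

We don't know how common this behavior is, so test your answer. A cleavage-defective version should express equally but bind more non-neutralizing antibody, and your original Env, immunoprecipitated from the plasma membrane, should run mostly as gp120.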